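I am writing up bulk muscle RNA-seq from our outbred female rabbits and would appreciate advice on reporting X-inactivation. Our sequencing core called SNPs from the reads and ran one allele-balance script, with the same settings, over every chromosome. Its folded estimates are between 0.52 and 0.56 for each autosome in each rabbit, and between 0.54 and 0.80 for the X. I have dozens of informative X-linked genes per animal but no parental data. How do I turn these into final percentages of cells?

Refit the X with its pseudoautosomal and escape regions removed, and report that estimate as the approximate cell fraction. Those regions are expressed from both copies, so leaving them in can make a skewed rabbit appear more even than she is.

An X ratio cannot be read this way when a sample's autosomes are also imbalanced, as might happen with pooled, contaminated or chimeric material. Your core has already treated every chromosome alike, and all the autosomes lie comfortably below 0.60. That concern does not apply, so keep all your rabbits and carry on.

1. Start from the core's X-linked counts, corrected for mapping bias. Use one SNP per gene, choosing the deepest with ten or more reads for both alleles. Its reference fraction should average 0.40–0.60 over your rabbits.

2. Use the animals currently at 0.70 or higher to locate the regions to remove. Average their folded ratios in one-megabase bins and mask bins under about 0.65, together with any annotated pseudoautosomal sequence. Bring both thresholds down if too few animals are that skewed.

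3. Check that each rabbit still has ten SNPs or more, and express every reference fraction r as x = max(r, 1 − r).

4. Estimate μ and σ by maximum likelihood from the density Normal(x; μ, σ) + Normal(x; 1 − μ, σ), holding μ within 0.5–1. Simply averaging x would exaggerate skew near balance, because folding sends all noise upward.

5. Resample the SNPs to obtain a confidence interval, and multiply by 100. A final μ of 0.80 would mean that roughly 80% of the sampled cells share an active X. Since muscle fibers contain many nuclei, it is more exact to say 80% of nuclei.

In the paper, state that you cannot tell whether the favored X is maternal or paternal. Describe animals below 0.60 as close to balanced without ranking them, and mention that genotyping from RNA misses near-complete skew.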